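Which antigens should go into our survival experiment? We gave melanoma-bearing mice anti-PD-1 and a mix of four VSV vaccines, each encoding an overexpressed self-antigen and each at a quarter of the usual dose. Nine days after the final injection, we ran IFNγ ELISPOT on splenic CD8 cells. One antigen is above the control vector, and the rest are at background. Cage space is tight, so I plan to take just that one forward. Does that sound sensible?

Keep the other three for now. CD8 responses to VSV-encoded self-antigens can grow while antiviral cells contract, and at a pooled dose, an immunogenic antigen can be undetectable around day 10 yet positive by day 30.

Choose your survival arms from a cohort harvested about 30 days after the final injection, keeping antigens that exceed irrelevant-antigen vector controls matched for harvest day, total dose and anti-PD-1. Retest negatives individually at full dose, also late. Evidence for the delay is narrow, so sample later still if counts are borderline but rising.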